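A lipid analyst would reasonably assume that one acid treatment releases lipid A from the surface molecules of every strain in a bacterial species. Yet a strain can need stronger, longer treatment, possibly because its sugars differ, and still give a clean spectrum when undertreated. Tidy data don't show that a protocol suits every sample.

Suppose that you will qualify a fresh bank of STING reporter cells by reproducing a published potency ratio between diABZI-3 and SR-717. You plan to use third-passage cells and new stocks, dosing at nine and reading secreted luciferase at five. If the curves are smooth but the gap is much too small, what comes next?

This test gives two different reagents the same allowance of time, so the slower may be caught partway. Like the resistant strain, diABZI-3 needs longer, though its delay is unexplained. Reading early narrows its lead, and you could discard healthy cells.

Before thawing another vial, look up the published incubation, because this ratio can grow by tens of times between 8 and 24 hours. Book our reader for both times, and for the published one if it differs. Bring full dilution series extending a hundredfold lower than before. To confirm the lag, blot for phosphorylated STING over the first several hours at each agonist's 8-hour EC80. There is no complete reaction to aim for here, so write your acceptance criterion as a ratio at a stated hour.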